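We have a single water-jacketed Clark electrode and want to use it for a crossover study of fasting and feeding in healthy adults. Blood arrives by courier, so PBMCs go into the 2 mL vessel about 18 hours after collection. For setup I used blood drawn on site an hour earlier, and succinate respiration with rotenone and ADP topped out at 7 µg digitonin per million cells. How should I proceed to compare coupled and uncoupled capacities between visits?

Set that dose aside and calibrate on couriered control blood. Whatever the electrode, the PBMC titration has two phases and peaks at a dose that suppresses uncoupled capacity (E) relative to coupled capacity (P). Storage makes the cells more sensitive still.

Run the entire assay on successive aliquots of at least 10 million cells, giving each one dose between 2 and 6 µg per million. Stay close to your 18-hour delay and under 24 hours, spreading the work over several deliveries if necessary. Allow digitonin about 15 minutes with pyruvate and malate. Obtain P with ADP, glutamate and succinate, then E with small FCCP increments, leaving out oligomycin. Finish with rotenone and antimycin A, and subtract that background.

Plot both rates against dose and select the point where they meet while still high. Below it P is underestimated, and above it E drops, followed by P. This pattern has not been widely validated, so check that it repeats on your electrode. Afterward, flag visits with E/P or P/E under 0.8 and report any exclusions.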